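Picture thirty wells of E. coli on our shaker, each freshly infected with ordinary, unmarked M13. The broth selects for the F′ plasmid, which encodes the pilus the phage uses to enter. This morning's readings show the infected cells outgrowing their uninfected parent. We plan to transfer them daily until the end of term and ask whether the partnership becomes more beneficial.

With dilution alone, most wells could lose their phage despite both advantages, probably because inheritance is imperfect. So at each transfer, we make about one cell in a hundred an uninfected ancestor. Grow it fresh from the freezer, match your culture's density, and dilute it a hundredfold. Add two microliters, plus two of yesterday's culture, to 196 of broth. Do likewise for controls. Then, every five days, spot each well's filtrate on susceptible cells. You have to look for the phage itself, because bacteria can stay fast after it disappears.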